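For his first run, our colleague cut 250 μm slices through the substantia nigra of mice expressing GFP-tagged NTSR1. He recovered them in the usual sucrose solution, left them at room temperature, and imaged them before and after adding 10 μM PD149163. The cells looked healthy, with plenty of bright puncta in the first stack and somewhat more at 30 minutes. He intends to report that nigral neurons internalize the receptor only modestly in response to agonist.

That conclusion is premature, because the abundant early puncta suggest that much of the receptor may have moved before he added anything. Peptide released by slicing is the likely trigger. Healthy morphology does not exclude this, and subtracting the baseline cannot restore receptors that have already left the membrane.

He should repeat the run with 1 μM SR48692 in the recovery and holding chambers. This reversible antagonist should stay on until a slice goes into warm, drug-free ACSF for its baseline stack. He can then add the same agonist dose and count every 15 minutes for an hour. Fear of carryover should not deter him, as 10 μM PD149163 still produces clear internalization, typically within 15–30 minutes. If well-labeled membranes respond sluggishly, he should wash longer.

The repeat needs untreated slices and slices left in antagonist, both of which should show steady or slightly falling counts. Since nobody has put a number on the improvement, he should also stimulate some slices prepared his original way and see how much the change matters.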